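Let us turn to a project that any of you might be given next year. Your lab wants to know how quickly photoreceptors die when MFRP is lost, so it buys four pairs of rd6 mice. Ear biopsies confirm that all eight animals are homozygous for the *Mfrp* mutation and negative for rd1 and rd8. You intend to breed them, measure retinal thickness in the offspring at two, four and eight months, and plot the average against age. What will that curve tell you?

A hasty curve could blame MFRP for damage caused by a second mutation. Purchased rd6 mice can carry *Pde6b* rd10, though nobody knows how often. Your rd1 assay reads exon 7, and rd10 sits in exon 13. When two carriers mate, about a quarter of their pups are homozygous and lose the outer nuclear layer by six weeks. So before pairing, Sanger sequence exon 13 for c.1678C>T in every founder, and breed only noncarriers. Then image the first litters by OCT at four and six weeks, because severe thinning or detachment in a subset can reveal what your genotyping omitted.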